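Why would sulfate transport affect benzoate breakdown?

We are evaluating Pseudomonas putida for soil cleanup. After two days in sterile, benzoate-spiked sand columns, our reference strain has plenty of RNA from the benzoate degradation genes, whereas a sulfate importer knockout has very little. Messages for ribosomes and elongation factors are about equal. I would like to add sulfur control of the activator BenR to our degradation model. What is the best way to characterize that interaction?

Accepted answer: There may be no interaction. Your knockout could be alive but unable to start any new expression, with leftover ribosomal messages still in ordinary proportions. That is known from one species in macrophages, so check it in sand.

Fit both strains with a rhamnose-inducible fluorescent reporter that works in flasks. Feed separate columns rhamnose or vehicle just after loading and on day two, then count glowing cells among all stained cells, plus colonies. Study BenR if the knockout keeps pace with a responding reference. If it survives but responds only early, you have quiescence.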